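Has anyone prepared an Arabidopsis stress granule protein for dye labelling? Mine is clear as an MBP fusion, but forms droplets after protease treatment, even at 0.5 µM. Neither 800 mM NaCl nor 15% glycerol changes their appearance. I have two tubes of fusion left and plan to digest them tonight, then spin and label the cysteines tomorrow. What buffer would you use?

**Best answer:** Screen arginine on small digests within an hour of droplets forming, before committing either tube. Try 0, 50, 100, 250, 500 and 750 mM, pH-adjusted, at equal protein concentration. Arginine can dissolve condensates that withstand salt, glycerol and modest dilution, whereas tomorrow's spin would pellet yours. Waiting overnight can also raise the dose required. Take the lowest level where supernatant and unspun gel bands nearly match, check protease activity, then cleave and label in it. The evidence comes from a few yeast proteins, so let your gel decide.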